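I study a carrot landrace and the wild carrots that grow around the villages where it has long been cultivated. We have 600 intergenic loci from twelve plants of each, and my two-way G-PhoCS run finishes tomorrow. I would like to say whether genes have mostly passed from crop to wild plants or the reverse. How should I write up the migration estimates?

A write-up based on tomorrow's run alone could name the wrong donor, or describe balanced exchange as one-sided. These carrots cross readily, and once Nm passes roughly 1, G-PhoCS may give different rates and directions on each attempt. Heavily mixed populations probably preserve too little evidence of direction, however precise one posterior looks.

Add at least two runs with fresh seeds. Within each, multiply the scaled crop-to-wild migration rate by the wild population's θ and divide by four to obtain Nm. Use the crop's θ for the reverse.

Consistent values that are all under about 1 can be published with directions and credible intervals. If either direction is higher, question both, present the runs individually, and write, "Gene flow was high, but its precise amount and direction were not resolved." Ancestry tracts would provide a separate check on extensive mixing.

To say more, you need agreement among runs plus successful simulations. Generate one-way and symmetric datasets matching your demography and sampling, on both sides of this rough threshold, and confirm that repeated analyses tell them apart.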